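A stem cell biologist would naturally assume that one conversion recipe gives one result. But I've been reading that human stem cells maintained in mTeSR1 medium can become vessel progenitors less completely than cells adapted to E8, and extra growth factor doesn't close the gap. The cause is unknown. Evidently routine culture can shape an experiment that starts later.

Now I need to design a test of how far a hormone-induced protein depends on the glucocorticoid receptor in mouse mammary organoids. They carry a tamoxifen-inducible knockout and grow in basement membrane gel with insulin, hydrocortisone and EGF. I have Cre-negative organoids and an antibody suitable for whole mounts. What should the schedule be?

My maintenance medium also acts before the experiment officially begins, and its hydrocortisone activates the very receptor I'll remove. Where the stem cells' past lowers purity, mine could raise knockout staining and make the protein appear receptor-independent. Diet-induced Stra6 behaves this way in mouse brain vessels, remaining for weeks after its receptor is deleted, probably because the protein persists. Whether my target does so needs checking.

Switching medium is only part of my answer, since without hormone the controls would have little signal either. I need to withhold it, delete, and then put it back.

I'll first establish that organoids stay healthy without hydrocortisone, that the protein falls, and that it returns on readdition. Once it is low, both genotypes get hydroxytamoxifen. After verifying receptor loss, I'll restore hormone to half of each, wait as long as controls need to recover, and compare each genotype's rise over its hormone-free wells.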